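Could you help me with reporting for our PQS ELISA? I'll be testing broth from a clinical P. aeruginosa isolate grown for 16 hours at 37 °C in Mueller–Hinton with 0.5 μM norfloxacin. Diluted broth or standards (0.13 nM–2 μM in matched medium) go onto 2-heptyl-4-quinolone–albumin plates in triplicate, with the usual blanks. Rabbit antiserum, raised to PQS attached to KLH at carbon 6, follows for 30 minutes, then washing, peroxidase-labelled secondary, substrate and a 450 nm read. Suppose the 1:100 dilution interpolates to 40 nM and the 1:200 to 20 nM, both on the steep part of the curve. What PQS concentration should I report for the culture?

I start with the arithmetic: 40 nM times 100 and 20 nM times 200 both give 4 μM. Following PQS out of the culture, some stays with cells if they are spun off, so my number describes the broth sampled. After dilution, PQS competes with the coating for antibody, and whatever antibody it occupies is washed away. Anything else occupying that antibody would also lower the colour and count as PQS.

Could norfloxacin do that? At 1:100 it is only 5 nM, so even equal recognition would explain just an eighth of the reading. It lacks the heptyl chain and 3-hydroxyl and carries carboxyl and piperazine groups, so its real contribution should be negligible. Pyocyanin and the thiazole aldehyde IQS may be more abundant, but they resemble the hapten too little to be likely competitors.

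HHQ, the precursor, is a closer relative, and the antiserum must recognise it somewhat to bind these plates. Agreement between dilutions wouldn't exclude it. Still, antibodies raised through carbon 6 see the distinguishing 3-hydroxyl and should prefer PQS, and by 16 hours an aerated culture has usually converted much of its HHQ. As a rough illustration, equal HHQ at 10% cross-reactivity would add only 10%. It would take a large excess to dominate, and nothing here suggests one.

I would report about 4 μM PQS (roughly 1.0 μg/mL) in the broth, described as immunoreactive equivalents by ELISA, after 16 hours with 0.5 μM norfloxacin.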